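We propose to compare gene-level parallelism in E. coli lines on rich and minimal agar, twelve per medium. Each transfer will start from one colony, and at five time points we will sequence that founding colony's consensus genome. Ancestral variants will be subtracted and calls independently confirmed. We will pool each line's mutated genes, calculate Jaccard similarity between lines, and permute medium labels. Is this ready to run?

Review. Shared ancestry might seem to inflate the overlap, but ancestral variants are subtracted.

Pooling over time is the step I examined, since a score can separate groups merely through an incidental ingredient that one has more of. In mixed populations, private mutations detected only once enlarge the Jaccard denominator and can fake a treatment difference. Such data need comparing with and without them, whatever frequency cutoff or chance correction is used.

That requires variants that vanish or were never real. Here every confirmed mutation belongs to the colony founding the next transfer, so it stays in the line, barring rare reversion. Even those first seen last are already fixed. Pool the genes and run the test as proposed.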